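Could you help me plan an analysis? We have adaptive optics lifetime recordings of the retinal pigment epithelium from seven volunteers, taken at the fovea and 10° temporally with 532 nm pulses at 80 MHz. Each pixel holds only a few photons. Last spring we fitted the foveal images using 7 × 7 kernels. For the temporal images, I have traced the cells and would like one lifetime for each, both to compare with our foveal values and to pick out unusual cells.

Your foveal values came from kernels, which matters because fitting each cell's pooled photons tends to give longer mean lifetimes in dim retinal images. Changing methods between locations could create a regional difference. One untested explanation is that kernels contain too few late photons to capture the slow tail.

Reprocess both locations together.

1. Outline the foveal cells too, then discard incomplete cells and one-pixel borders everywhere.
2. Add the raw histograms within each outline to obtain h(t).
3. Where there are at least 300 photons, fit two exponentials by maximum likelihood. Calculate τm = a₁τ₁ + a₂τ₂, with a₁ + a₂ = 1.
4. Run your kernel analysis at both locations and report the paired differences between methods. Not every laboratory finds the same effect, and photon count and fitting algorithm can change its size.

To identify unusual cells, plot the phasor coordinates g = Σh(t)cos(ωt)/Σh(t) and s = Σh(t)sin(ωt)/Σh(t), using ω = 2π × 80 MHz. Individual amplitudes and component lifetimes remain unreliable after pooling, so report those only as image averages. Confirm that your candidates stand out in both forward and backward scans.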